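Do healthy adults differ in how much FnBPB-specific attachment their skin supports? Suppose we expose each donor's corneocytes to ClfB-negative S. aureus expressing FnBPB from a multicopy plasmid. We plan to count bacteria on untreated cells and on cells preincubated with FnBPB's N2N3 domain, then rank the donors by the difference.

The usual subtraction assumes that FnBPB's domain blocks, yet with a strain of this type it leaves counts detectably no lower.

Write the untreated count as U = B + S, background plus specific attachment. A pretreatment removing a net fraction f of S gives T = B + (1 − f)S. Thus U − T = fS, and a small difference cannot establish a small S.

ClfB N2N3, which shares the ligand loricrin, does inhibit, though f need not equal one. Estimate B with a matched adhesin-negative strain and rank donors by U − B, confirming that 6 µM ClfB N2N3 lowers counts while nonbinding ClfA N2N3 does not.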